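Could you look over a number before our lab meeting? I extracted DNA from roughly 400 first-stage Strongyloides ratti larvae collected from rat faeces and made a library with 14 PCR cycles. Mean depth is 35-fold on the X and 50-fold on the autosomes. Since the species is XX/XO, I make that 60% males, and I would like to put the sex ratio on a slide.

Establish what females alone give before showing that figure. Sequence replicate libraries of infective larvae, which are all XX, with identical input, preparation and analysis. Call their X:autosome ratio b, and calculate the male fraction as 2(1 − 0.70/b).

Your calculation assumed b = 1. In amplified S. ratti libraries it can be around 0.68, probably because PCR disfavours an X about two points poorer in GC. Your pool could therefore contain no males. Experience varies between labs, so let your own controls settle it.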